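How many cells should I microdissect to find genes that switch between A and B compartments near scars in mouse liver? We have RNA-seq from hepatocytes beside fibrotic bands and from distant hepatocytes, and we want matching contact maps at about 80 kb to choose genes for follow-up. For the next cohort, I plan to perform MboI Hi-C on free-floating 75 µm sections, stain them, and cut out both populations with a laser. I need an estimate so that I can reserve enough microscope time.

Budget about 1,500 nuclear profiles per library, but first change your sections to 8–10 µm. MboI digests poorly at 75 µm, leaving few real junctions from which to call compartments. Extra collecting will not repair that. Thick sections seem safer to handle, yet suitable fixation makes thin ones strong enough.

1. Place small blocks in 1% paraformaldehyde at 17°C for 4 h, then quench with glycine. Less than 3 h leaves liver too soft, whereas days in 4% prevent even micrococcal nuclease (MNase) digestion.
2. Confirm fixation by checking for distinct nucleosomal bands with MNase. This cannot validate thickness, because MNase cuts thick sections well.
3. Make 8–10 µm vibratome sections in ice-cold PBS, beginning at 0.5 mm/s with 0.75 mm amplitude.
4. Keep them on ice for 20 min in lysis buffer containing 0.2% Tween-20.
5. Apply 1.2% SDS for 1 h at 65°C, then 1% Triton X-100 for 15 min at 37°C. Keep the full hour, which helps digestion and which thin liver sections tolerate.
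6. Incubate with MboI overnight at 37°C, perform biotin fill-in for 2 h at 37°C, and ligate at 25°C for 8 h.
7. Examine DNA from spare sections on a gel. Look for a shortened smear after cutting and a sharp high-molecular-weight band after joining.
8. Stain and microdissect. An 80 kb map takes roughly 750 diploid equivalents, at about two partial nuclei each. Divide recovered DNA mass by 6 pg to count equivalents, aiming for 4.5 ng.
9. Prepare and sequence the libraries. Before comparing compartments with expression, look for roughly two-thirds or more valid pairs after deduplication, about four-fifths of them intrachromosomal.

Support for the 10 µm limit is narrow, covering mouse liver with one enzyme and one fixation. Scarred tissue may behave differently, so run an MboI thickness series on a spare fibrotic block before committing the cohort.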